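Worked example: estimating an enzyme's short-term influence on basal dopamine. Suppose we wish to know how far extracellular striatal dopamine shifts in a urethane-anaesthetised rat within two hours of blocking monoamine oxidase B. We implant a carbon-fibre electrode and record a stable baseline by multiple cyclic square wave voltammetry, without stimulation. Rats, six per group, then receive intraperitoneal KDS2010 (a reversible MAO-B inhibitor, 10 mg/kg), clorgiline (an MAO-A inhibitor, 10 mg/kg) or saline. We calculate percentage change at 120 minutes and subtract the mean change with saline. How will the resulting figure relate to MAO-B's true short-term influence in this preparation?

I start with what the subtraction removes. Electrode drift, time under urethane and the injection are shared with the saline group, so what remains is the effect of KDS2010. For that to represent MAO-B's influence, the drug must block the enzyme throughout the window and the signal must follow dopamine.

Could reversibility let the enzyme escape? Brain drug levels would have to collapse within two hours, or accumulating dopamine would have to outcompete the inhibitor. But KDS2010 enters the brain well and has nanomolar potency, and 10 mg/kg is a substantial dose. Meaningful competition would need dopamine at the enzyme to approach or exceed its Michaelis constant, roughly a hundred micromolar or more, far above likely cytosolic levels. I therefore expect sustained inhibition. Its strong selectivity over MAO-A also makes a spurious rise unlikely, and I see no reason to invoke an off-target action that happens to cancel a real effect.

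Next I wonder about metabolites, since MAO inhibition can lower DOPAC, which is far more abundant outside cells than dopamine. If the electrode responded appreciably to it, that fall could hide a dopamine rise. However, this method relies on dopamine adsorption and redox cycling, which discriminate strongly against anionic DOPAC and ascorbate. The clorgiline arm helps too, because a rise there, where DOPAC should fall most, would show that an increase can be detected.

I would take the saline-corrected figure as a fair estimate of how far blocking MAO-B shifts basal extracellular dopamine over two hours in this preparation, with no substantial bias in either direction. I expect it to be near zero, alongside a clear rise with clorgiline, because MAO-A handles most dopamine deamination in rat striatum. A small figure would reflect a small short-term influence.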